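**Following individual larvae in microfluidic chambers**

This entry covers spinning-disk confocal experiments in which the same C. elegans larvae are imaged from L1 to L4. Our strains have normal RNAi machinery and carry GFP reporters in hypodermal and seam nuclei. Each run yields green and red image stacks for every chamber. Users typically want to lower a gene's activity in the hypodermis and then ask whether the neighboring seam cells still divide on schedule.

1. **Use an intron-spaced hairpin in the standard background.** Hypodermal silencing can be strong with no visible seam loss. Assuming that systemic RNAi must silence both tissues leads to unnecessary crosses.
2. **Drive it with dpy-7syn1.** The unmodified promoter is weakly active during seam divisions, which risks direct knockdown there.
3. **Run a GFP hairpin first, with a red co-marker.** Expect a dim hypodermis and a bright seam, but confirm it. The supporting evidence is slim, and experience elsewhere is mixed.
4. **Load non-carrier siblings on the same chip.** Set laser power and exposure on them for each tissue and stage, then image carriers identically. This matches bleaching and avoids saturation that could conceal seam loss.
5. **Record each signal as absent, reduced or unchanged at every stage.** Animals vary, and sparing at one age or array dose does not guarantee it at another.
6. **Retest in sid-1 mutants if the seam fades.** Returning fluorescence implicates RNA transport, whereas continued loss points to promoter leakage.
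7. **Substitute your gene's fragment and time the divisions.** Non-carriers provide the baseline under the same chamber conditions.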